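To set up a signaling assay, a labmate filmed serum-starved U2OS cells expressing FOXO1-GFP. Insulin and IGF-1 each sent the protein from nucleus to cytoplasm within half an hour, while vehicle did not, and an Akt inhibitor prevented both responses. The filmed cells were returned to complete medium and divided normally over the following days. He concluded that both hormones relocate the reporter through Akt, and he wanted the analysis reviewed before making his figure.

His reading is sound. Cytoplasmic appearance of a nuclear protein becomes hard to interpret when the treatments are killing the cells. Dying cells can release nuclear proteins indiscriminately, and an inhibitor can stop that release simply by preventing death. In such experiments, a related nuclear protein has to be imaged under each treatment before anyone infers a common mechanism.

These cells received a brief dose of survival-promoting hormones and went on dividing. No death process was under way for the inhibitor to interrupt, so there is no reason to suspect failing nuclei. Akt is also well known to phosphorylate FOXO1 and promote its exclusion from the nucleus.

He can finish the analysis as planned. He should subtract background, calculate the cytoplasmic share of each cell's total fluorescence, and average within each independent experiment. The figure should compare each hormone with vehicle, with and without the inhibitor, at matching times. It can state that both hormones cause relocation that is sensitive to Akt inhibition, and he needs no additional nuclear protein to support that statement.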